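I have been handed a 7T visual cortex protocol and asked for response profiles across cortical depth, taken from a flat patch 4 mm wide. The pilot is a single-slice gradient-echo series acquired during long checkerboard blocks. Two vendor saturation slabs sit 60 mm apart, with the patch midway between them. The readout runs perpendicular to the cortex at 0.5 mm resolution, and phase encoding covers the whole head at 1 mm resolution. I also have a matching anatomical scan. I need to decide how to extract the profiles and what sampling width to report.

I will select the four adjacent 1 mm rows that cover the patch and average them at each depth. Placing those rows accurately matters most, and I can take their width from the image grid as usual.

The slabs made me pause, because there are protocols in which console geometry misleads. When phase encoding is off and saturation alone defines a line, everything surviving across the slice adds into one profile. Thick vendor slabs have gradual edges, so that line can be several times wider than their gap. I would then have to image it and reduce the gap, possibly into overlap, while watching how much centre signal remained.

Here, phase encoding covers the whole head. Tissue that escapes saturation appears in its own voxels, and nothing lies beyond the field of view to wrap in. The slabs do not set my sampling width, and their displayed edges are 30 mm from the patch centre. There is no reason to calibrate their gap or request sharper pulses. Closing them around the patch would only cost signal.

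My steps are the ordinary ones.

1. I will correct in-plane motion and align the mean functional image with the anatomy.
2. I will locate the four rows and confirm that the cortex stays flat across them.
3. I will mark the pial surface and white matter boundary, then assign a relative depth to each readout position.
4. I will average the rows to obtain one time course per depth.
5. I will fit the block response and express it as 100 × (stimulus − baseline)/baseline, checking temporal SNR alongside it.

I will report a region 4 mm wide, drawn on images with a nominal resolution of 0.5 × 1 mm. The acquisition can stay as it is.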